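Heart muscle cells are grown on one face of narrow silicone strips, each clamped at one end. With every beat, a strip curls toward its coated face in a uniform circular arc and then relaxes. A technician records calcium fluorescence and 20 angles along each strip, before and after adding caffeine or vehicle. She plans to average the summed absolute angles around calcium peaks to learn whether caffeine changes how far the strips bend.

Question 1. How do the cells produce the measured angles?

Answer. A rise in calcium makes the cells shorten, which pulls one face of the strip and curls it. Tracking software divides the outline into equal segments and measures the angle between neighbors. In a uniform arc, every angle has the same value α, so the total is 20|α|.

Question 2. Could a real change in bending cancel out in this total?

Answer. That happens when a body combines bending patterns whose amplitudes move oppositely, as undulation and turning do in a crawling nematode. Each pattern then needs its own reconstruction and amplitude. These strips always form a uniform arc, so one number describes their posture completely. There is no competing pattern, and decomposing the shape would add nothing.

Question 3. How should the technician analyze the recordings?

Answer. She should follow her plan. She aligns the summed angles to calcium peaks, averages the beats for each strip, and subtracts the relaxed value from the maximum. She then compares the change after caffeine with the change after vehicle, treating strips as replicates. A difference near zero with a narrow confidence interval means that caffeine had little effect on bending per beat.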